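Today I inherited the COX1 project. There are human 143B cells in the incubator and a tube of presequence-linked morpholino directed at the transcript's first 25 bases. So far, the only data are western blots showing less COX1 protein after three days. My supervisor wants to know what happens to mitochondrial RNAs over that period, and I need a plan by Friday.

My instinct is to predict flat RNA levels because morpholinos cannot cleave. But in human cultures this type of blocker can lower COX1 mRNA fast and far, so I must not write off a selective drop as damage. The unchanged RNA seen in isolated mitochondria does not predict what cells will do.

1. I will titrate from about 2 µM conjugate, with an endosomal delivery reagent.
2. I will label new mitochondrial proteins under emetine. COX1 synthesis should drop within three hours, whereas our westerns take days to respond.
3. I will collect RNA at 4, 8, 24, 48 and 72 hours. I will judge specificity within 48 hours, because other transcripts may dip slightly afterward.
4. I will calculate 2^(−ΔΔCt), where ΔCt is target minus reference and ΔΔCt is treated minus control. Selective loss must appear against both a nuclear reference and several untargeted mitochondrial transcripts. I will also check that mitochondrial DNA copy number holds.
5. I will order a morpholino binding around nucleotide 200 and verify that it spares translation. It should spare the RNA too. This control matters most for interpretation, because a scrambled sequence cannot distinguish binding from blocking.
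6. I will give thiamphenicol alone and with the blocker, measuring synthesis and RNA. Loss with the drug but not the internal morpholino would suggest that abundance depends on translation here, and the combination may deepen it.

That last test may not cooperate. Labs get lower, higher or unchanged COX1 mRNA with ribosome inhibitors, for unknown reasons, so a negative result alone would not make the morpholino effect an artifact.

The depletion evidence rests on hybridization counting in one cell line, so I need my own fold change. Claiming degradation would require half-life measurements. Any later target gets its own measurements, since it could be silenced while its RNA stays level.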